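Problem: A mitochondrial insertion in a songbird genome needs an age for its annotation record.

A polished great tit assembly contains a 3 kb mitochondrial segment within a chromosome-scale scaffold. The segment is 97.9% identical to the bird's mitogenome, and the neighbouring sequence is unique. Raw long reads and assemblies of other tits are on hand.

Background: Such segments arise when mitochondrial DNA enters a chromosome and then diverges from its source. The assembled version, however, is computed from reads that include many real mitochondrial molecules. These can apparently displace the insertion's own bases, so a copy near 90% reads as 98% and seems about five times younger. This seems uncommon, and the mechanism remains an inference.

Check: Use the flanks to extract the locus from independent assemblies. Measure each copy's identity against the same tandemly doubled mitogenome. Agreement supports your value, whereas an excess of several points makes it suspect, however good the placement.

Fix: Rebuild discordant or lone copies from raw long reads that reach into the flanks. Failing that, annotate the identity as unverified and the age as possibly much greater.

Dating: Use verified alignments over 150 bp, omitting the control region. Below about 10 million years and above 80% identity, reconstruct an ancestral mitogenome of age T and calculate (1 − f) × T, where f is the proportion of subsequent mitochondrial changes present in the insertion. Record a range, checked against which species share it.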